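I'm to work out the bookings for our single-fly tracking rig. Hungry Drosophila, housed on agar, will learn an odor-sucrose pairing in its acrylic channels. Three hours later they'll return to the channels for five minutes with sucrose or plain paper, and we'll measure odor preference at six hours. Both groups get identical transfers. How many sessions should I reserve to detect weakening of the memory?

Repeated handling could cost some memory, but it falls equally on both groups.

Any estimate of sessions assumes that the effect survives a move into different equipment. When a treatment is an experience, the enclosure may be part of it, and in the wrong enclosure there may be no difference to detect.

Sucrose alone weakens this memory in housing vials, yet fails in T-maze tubes. The responsible feature is unidentified, so I can't tell which our channels will resemble. Nor does it help to ask whether they match training, since vial-trained flies also lose performance in vials. If channels act like maze tubes, I could book weeks of work and end up confidently calling the memory resistant.

I'll reserve a pilot first, training and testing everyone on the rig but splitting re-exposure between channels and housing-type vials. The vials will be 25 ml, with 3 ml of 1% agar and dried-sucrose paper. Each container gets a plain-paper control, and neither gets odor, because a novel odor protects the memory. The pilot should supply the effect size and single-fly scatter I need for the main booking. Unless the channels prove comparable, that schedule will put the five minutes of sugar in vials.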